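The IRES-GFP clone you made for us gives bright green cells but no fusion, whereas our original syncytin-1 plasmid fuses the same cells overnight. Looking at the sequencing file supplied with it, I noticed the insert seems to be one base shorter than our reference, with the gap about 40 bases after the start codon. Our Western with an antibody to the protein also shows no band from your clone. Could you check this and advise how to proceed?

A missing base at that position would explain everything you're seeing, and it most likely means the clone we supplied is faulty. I'm sorry for the time this has cost you. A single deletion about 40 bases in shifts the reading frame at around codon 14, within the signal peptide, so no functional syncytin-1 would be made. GFP is translated independently from the IRES, which is why the cells are still bright green.

I haven't yet examined the trace, so the remaining check is whether the deletion is real or a base-calling error, which is common near the start of a read or in a run of identical bases. If you open the chromatogram and see clean, evenly spaced peaks across the gap, it is real. If it is ambiguous, sequence your tube and the original plasmid by whole-plasmid sequencing or with a primer about 100 to 200 bases upstream. Given the blank Western, I expect the deletion to be confirmed, provided your original plasmid gives a band with that antibody.

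Please stop using this clone and set aside any results from it, as changing the transfection conditions won't help. The fix is for us to replace it, either by restoring the base with site-directed mutagenesis or by recloning from your working plasmid. I'd reclone with fresh primers and screen several colonies, since an error this close to the start could have come from a long forward primer. The replacement should be sequenced across the whole insert and both junctions, and checked against your reference before it reaches you.

Meanwhile, you can keep working by cotransfecting your original plasmid with a GFP plasmid at about 4:1, which will label most of the syncytia. When the replacement arrives, run it beside the original for both fusion and Western. Give it up to 48 hours, because even a correct IRES construct can express less and fuse more slowly.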